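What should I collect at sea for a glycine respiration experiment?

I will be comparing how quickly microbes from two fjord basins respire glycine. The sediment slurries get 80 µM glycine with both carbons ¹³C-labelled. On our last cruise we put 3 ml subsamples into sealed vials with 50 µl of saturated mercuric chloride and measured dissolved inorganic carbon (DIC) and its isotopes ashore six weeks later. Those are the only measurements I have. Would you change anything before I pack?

Freeze an unpoisoned partner for every vial, including time zero, so you can measure how much glycine had actually disappeared at sampling. Even your mercury dose may leave cells active, and six weeks gives them time to respire leftover label. That could create or erase a difference between basins, and autoclaved controls would not reveal it.

Draw 5 ml, put 2 ml straight into a freezer at −20 °C or colder, and preserve 3 ml as before. Ashore, measure labelled and unlabelled glycine by gas chromatography–mass spectrometry with salinity-matched standards.

For each vial, calculate E = [DIC] × (measured ¹³C atom fraction − natural atom fraction). E should be no more than twice the labelled glycine lost. A loss of 15 µM, for example, permits at most 30 µM. Drop and report vials that overshoot by more than the combined measurement error. Lower values are expected, since cells retain some carbon, so modest inflation can escape notice.

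How often preservation fails is unknown. Before sailing, add label to poisoned water from live slurry and compare immediate readings with six-week readings. If E climbs, improve fixation or arrange earlier analysis.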